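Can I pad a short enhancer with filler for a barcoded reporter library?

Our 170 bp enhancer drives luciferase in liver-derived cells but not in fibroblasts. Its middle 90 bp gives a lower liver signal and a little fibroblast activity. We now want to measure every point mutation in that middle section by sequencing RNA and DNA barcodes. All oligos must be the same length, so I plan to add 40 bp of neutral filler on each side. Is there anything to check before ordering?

Yes, check that the padded parent is active. Your luciferase construct deleted the flanks, whereas your library substitutes them. These edits can give opposite answers, and a core that works alone may be silent between replacements. You would then be measuring every mutation against a dead background. The changed cell preference already shows that your core is not equivalent to the whole enhancer.

Run a pilot in the library vector. Include the native 170 bp, a promoter-only control, deletions of the left, right and both flanks, and equal-length substitutions of the same regions using two unrelated fillers. For each cell type separately, divide RNA counts by DNA counts and normalize to the promoter-only control. Use independent transfections, and require good DNA coverage before calling anything silent.

If each flank's substitution silences the reporter with either filler, an accidentally created repressor site is unlikely. Follow up with intermediate native lengths.

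Evidence on how common this is remains thin. The safest library puts your point mutations inside the native 170 bp, which also meets your length requirement.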